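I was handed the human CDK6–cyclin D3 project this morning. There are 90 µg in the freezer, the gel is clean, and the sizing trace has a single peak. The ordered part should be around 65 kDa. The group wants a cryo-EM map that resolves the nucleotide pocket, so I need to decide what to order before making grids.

My habit is plain buffer and thin ice, but these complexes can freeze facing one way, smearing the map. Tilting would only partly repair that, and I cannot spare protein for detergent.

I'll order the lysine-rich, 21-residue cryo-EM additive peptide resembling cyclin B1's amino terminus, and add 200 µM to 0.4 mg/mL complex before plunging. Support for it is slim, so I'll freeze peptide-free grids too. I'll refine at least 500 movies from each in 3D, and book the long run only once I see broad angular coverage without streaks.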